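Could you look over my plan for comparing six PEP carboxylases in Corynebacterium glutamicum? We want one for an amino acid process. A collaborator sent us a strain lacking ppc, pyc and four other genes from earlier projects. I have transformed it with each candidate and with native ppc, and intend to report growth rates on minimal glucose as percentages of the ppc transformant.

Add the undeleted ancestor before you rank anything. A strain edited that often may have another defect limiting growth, making weak and strong carboxylases all score near 100%. In minimal glucose, measure exponential slopes of ln(OD) against time for the ancestor, the ppc transformant and an empty-vector control. Divide the transformant's slope by the ancestor's. Plasmid burden and missing pyc may explain some shortfall. If the gap is large and candidates bunch together, delete only ppc and pyc in a healthy parent, recheck that ratio, and compare all six there.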